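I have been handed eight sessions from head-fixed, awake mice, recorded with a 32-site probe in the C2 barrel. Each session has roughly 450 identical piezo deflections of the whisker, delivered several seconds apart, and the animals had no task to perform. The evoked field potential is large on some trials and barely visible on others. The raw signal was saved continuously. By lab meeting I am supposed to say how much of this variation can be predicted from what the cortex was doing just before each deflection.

I need two predictors, the voltage level at onset and a synchronization ratio. The choice that matters most is the ratio's numerator. Habit says 1–5 Hz, but that comes from anesthesia. Quiet and active waking differ up to about 20 Hz, which is probably why the narrow band can miss about a third of the predictable variance. A more flexible model cannot restore what the ratio has discarded, so I will fit the band for each session.

1. I will lock away 30% of trials and use one channel near layer 4. Extra channels are unlikely to help, and current source density predictors tend to hurt.
2. I will take the first 25 ms of each response, subtract its onset voltage, and reduce it to two principal components fitted on training trials.
3. Level will be the mean of the last 10 ms before onset minus the mean from 1000 to 200 ms before onset. I must avoid zero-phase filtering across the stimulus, which leaks the response backward.
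4. From the preceding two seconds, I will compute R(a,b) = power(a to b Hz) / power(1 to 50 Hz), trying several lower limits from 1 Hz and upper limits from 5 to at least 40 Hz. Stopping near 10 Hz would usually miss the optimum.
5. For each band, a support vector machine will classify each component's weight quintile from level and ratio. The quintile's mean becomes the predicted weight.
6. Five-fold cross-validation within the training trials will pick the band. If a session cannot support tuning, I will use roughly 1–27 Hz.
7. On the test trials, I will score both that band and 1–5 Hz as 1 − (summed squared prediction error / summed squared deviation from the mean response).

I will trust a gain if it exceeds two resampling standard errors and shuffled trials predict nothing. Every score on my slide will have its band beside it.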